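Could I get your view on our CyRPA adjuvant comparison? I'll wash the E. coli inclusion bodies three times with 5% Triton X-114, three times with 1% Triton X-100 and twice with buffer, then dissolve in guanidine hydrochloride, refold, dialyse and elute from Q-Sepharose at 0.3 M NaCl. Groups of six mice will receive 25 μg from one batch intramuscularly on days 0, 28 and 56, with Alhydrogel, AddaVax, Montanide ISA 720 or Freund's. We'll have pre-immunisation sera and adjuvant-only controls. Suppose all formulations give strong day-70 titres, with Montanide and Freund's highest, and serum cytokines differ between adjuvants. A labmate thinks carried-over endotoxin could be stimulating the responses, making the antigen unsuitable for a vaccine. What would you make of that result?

I first ask what separates the groups. All receive the same dose from one batch, so their endotoxin load is equal. The adjuvant-only controls lack that load, however, so they cannot exclude its contribution.

Could enough remain to matter? Inclusion bodies start out contaminated, but repeated Triton X-114 washing is effective at extracting lipopolysaccharide, and five more washes follow. Much of the remainder should bind Q-Sepharose more tightly than a protein eluting at 0.3 M salt. As a rough estimate, I'd expect nanograms or less per dose, whereas lipopolysaccharide is typically used as a mouse adjuvant at micrograms.

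I also wonder whether an equal load really cancels, since Alhydrogel adsorbs endotoxin and can blunt its activity more than emulsions do. That could skew the ranking with heavy contamination, but traces should add little beside these adjuvants. An acute endotoxin cytokine response would also have faded by two weeks after the last boost.

I would read the result as showing that your CyRPA is immunogenic, with real adjuvant differences and the highest titres from Montanide and Freund's. Endotoxin is an unlikely explanation and would be a batch purification problem anyway. I'd document it with a spike-controlled LAL assay, then judge vaccine promise by whether the IgG inhibits parasite growth.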